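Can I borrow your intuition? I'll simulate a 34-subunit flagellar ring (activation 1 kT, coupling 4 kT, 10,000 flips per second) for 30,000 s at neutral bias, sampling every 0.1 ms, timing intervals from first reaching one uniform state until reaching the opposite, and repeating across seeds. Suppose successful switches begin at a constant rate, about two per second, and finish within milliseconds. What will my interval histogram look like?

With coupling that strong, the ring spends most of its time at or near one uniform state. Small opposing domains keep appearing and collapsing, and occasionally one spreads all the way round. Your clock runs through the failed attempts, so each interval is the wait for a successful start plus the time to finish. A constant starting rate makes that wait exponential, with a mean of about 0.5 s.

Could the finishing time give the histogram a gamma-like hump? It does deplete the very shortest intervals, but a few milliseconds is roughly 1% of the mean wait. You could see that dip with millisecond bins, while ordinary bins of 50 ms would hide it. Sampling every 0.1 ms is ample for these intervals.

So expect essentially a single exponential, highest in the first bin and straight on a logarithmic count axis, with a mean near 0.5 s and a median near 0.35 s. Each run should give roughly 60,000 intervals, with the same distribution in both directions at neutral bias.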